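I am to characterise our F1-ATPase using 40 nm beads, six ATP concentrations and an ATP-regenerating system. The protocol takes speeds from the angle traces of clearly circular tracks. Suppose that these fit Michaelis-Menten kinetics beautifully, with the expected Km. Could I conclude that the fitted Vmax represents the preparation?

ADP accumulation is the usual worry, but the regenerating system covers that.

What bothers me is the pass-or-fail gate ahead of measurement. Such gates can remove a whole class of true cases. In sequencing, strict matching to a reference can erase an abundant cell clone, possibly because all its reads share a local difference.

My missing class would be rotors that look like blobs. They can outnumber the circles and turn faster, leaving Vmax perhaps 20% low with Km and fit intact. So I couldn't draw that conclusion.

Adding blobs to the angle analysis would lose turns at false centre crossings. I'll use the power spectrum of x + iy instead, selecting beads whose forward excess is at least 0.15 of total power above drift. I'll tighten that against an ATP-free control, then fit a Gaussian to forward-minus-reverse power and use its centre as each speed.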